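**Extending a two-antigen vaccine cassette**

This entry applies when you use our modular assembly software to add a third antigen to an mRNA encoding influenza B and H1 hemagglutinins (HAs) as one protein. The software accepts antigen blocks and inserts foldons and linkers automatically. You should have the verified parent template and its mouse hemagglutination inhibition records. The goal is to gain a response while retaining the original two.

Titers against B HA can fall when another domain precedes it, even with flanking foldons and long linkers.

1. Lock B directly after the signal peptide, because the blocks are not biologically interchangeable.
2. Append the new antigen after H1, because inserting it first risks both B and its neighbor.
3. Keep the foldons between antigens, because repetition itself is workable.
4. Compare both strains' inhibition titers with the parent's in the same experiment, because this default has only narrow support in mice and your antigen may behave differently.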